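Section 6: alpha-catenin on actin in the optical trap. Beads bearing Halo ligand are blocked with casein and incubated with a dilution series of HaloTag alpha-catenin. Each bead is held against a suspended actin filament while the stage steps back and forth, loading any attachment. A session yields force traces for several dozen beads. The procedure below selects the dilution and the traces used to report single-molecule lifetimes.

1. Include a batch without Halo ligand, treated identically and given the full fusion. Some catenin may adsorb to casein, bind once and pull off, which tag-only or protein-free beads cannot reveal. How often this happens is unknown, so measure it.

2. Call a bead active only after two separate loaded events. Counting every binder inflates activity and admits lifetimes possibly cut short by anchor loss. If ligand-free beads qualify, strengthen the washes or raise the cutoff.

3. Record single-event beads separately and omit their lifetimes. They were tested, so they stay in the denominator.

4. Maintain filament contact for 6/k, where k is the event rate on repeat binders. This misses under 2% of real molecules.

5. Choose an active fraction near 0.1, where about 5% of active beads should hold several molecules. Recalculate with single-event beads included for a cautious estimate.

6. Use lifetimes from beads giving tens of releases, all in one step. Multistep beads remain active, but report their share, because it can far exceed the prediction.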